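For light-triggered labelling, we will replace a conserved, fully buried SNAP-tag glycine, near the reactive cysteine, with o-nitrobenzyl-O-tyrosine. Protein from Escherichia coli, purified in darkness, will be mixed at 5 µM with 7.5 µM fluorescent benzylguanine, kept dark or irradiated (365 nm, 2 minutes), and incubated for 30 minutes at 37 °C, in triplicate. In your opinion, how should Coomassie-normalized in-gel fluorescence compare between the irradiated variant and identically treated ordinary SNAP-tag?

The final signal requires protein that folds, loses its cage and then reacts covalently with benzylguanine. At expression, a very large residue must occupy a fully buried site that had room for only a hydrogen atom. Conservation of that glycine suggests tight packing or a backbone conformation that other residues tolerate poorly. Some protein will probably be lost as aggregate, and what purifies may be soluble but distorted.

Such damage would matter little if light restored the original sequence and the protein refolded. However, photolysis removes only the nitrobenzyl group and leaves tyrosine. Even complete uncaging therefore produces a glycine-to-tyrosine mutant, with an aromatic ring still crowded beside the reactive cysteine. Longer irradiation cannot repair that.

During labelling, 30 minutes at micromolar concentrations is ample for ordinary SNAP-tag and could conceal a moderate slowdown, but this substitution is likely to be far more disruptive. On the gel, unreacted dye runs away while inactive protein still stains with Coomassie, so normalization preserves the deficit.

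The irradiated variant should therefore fluoresce far less than ordinary SNAP-tag, probably close to its own dark control. A directly expressed glycine-to-tyrosine mutant would confirm the cause. For a working switch, cage a native active-site tyrosine such as Tyr114, so that light regenerates the original residue.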